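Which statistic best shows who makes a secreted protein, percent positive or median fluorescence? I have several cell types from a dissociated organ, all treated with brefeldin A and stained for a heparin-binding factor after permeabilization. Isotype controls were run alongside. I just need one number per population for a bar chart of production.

Best answer: Neither works yet, because both include factor that cells picked up on their surfaces. That staining is specific and persists through secretion blockade, so your controls miss it.

Run a parallel tube with the same antibody dose on chilled, unpermeabilized cells, fixing and permeabilizing afterward. Plot each population's total median minus its surface median, correcting each for its own background first. This is a rough, unvalidated estimate of internal protein, which may itself be endocytosed, so confirm transcripts in each population before labeling the axis "production."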